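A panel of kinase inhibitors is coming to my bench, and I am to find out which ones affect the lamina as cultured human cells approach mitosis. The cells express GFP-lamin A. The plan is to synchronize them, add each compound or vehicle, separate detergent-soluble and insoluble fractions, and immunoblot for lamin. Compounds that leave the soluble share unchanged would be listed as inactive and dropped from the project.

The word "inactive" bothers me, because the blot only tells me whether lamin comes out in detergent. In *C. elegans* gonads with GFP-lamin, some partial phosphorylation mutants extract much like wild type but lack the normal fall in rim-to-interior lamin ratio at meiotic entry. A partly inhibited kinase might produce something similar. I don't know that imaging has the same advantage in human cells, so I'll run both assays and see whether they disagree.

First, I'll split each treatment between a dish for fractionation and a glass-bottomed dish that gets no detergent. For the blot, I'll load equal cell equivalents and calculate soluble lamin divided by soluble plus insoluble lamin.

Second, I'll take single confocal planes through the middle of unextracted nuclei at fixed settings. The worm comparison is between mitotic-zone and early meiotic nuclei. My adaptation will compare G2 nuclei with prophase nuclei that still have an intact envelope. A live DNA stain will help me match stages, since an inhibitor could simply delay the cells.

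Third, with the file names masked, I'll subtract background and divide rim intensity by interior intensity. Each culture's mean prophase ratio gets divided by its mean G2 ratio. I'll describe a value below one as a lower ratio, since loss from the rim could produce it without any lamin moving inward.

Fourth, I'll check that vehicle-treated cells actually show a fall. Without that, a flat ratio under an inhibitor tells me nothing about a blocked change.

Fifth, I'll compare each compound directly with vehicle, treating independent cultures as replicates and repeating where confidence intervals are too wide to interpret. The blots will help me judge how extensive each effect is.

Compounds matching vehicle on both readouts will be listed as having no detectable effect in these two assays. Any that blunt the fall will stay in the project, even with an unchanged blot.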